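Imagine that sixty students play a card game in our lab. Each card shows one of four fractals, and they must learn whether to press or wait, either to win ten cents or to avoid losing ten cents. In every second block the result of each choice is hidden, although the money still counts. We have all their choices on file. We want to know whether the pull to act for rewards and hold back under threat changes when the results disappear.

You might expect that pull, the Pavlovian bias, to fade. Predict that it grows, perhaps by a third or more, although the evidence is thin. Pressing tends to drop mainly for loss cues, hurting go-to-avoid and helping nogo-to-avoid, so overall accuracy can even improve. Check by computing (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win) from the accuracies in each block type. Then look at all four conditions before you explain anything. Your students may feel less control, or they may simply be more cautious while go-to-win stays at ceiling. This score cannot tell you which.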